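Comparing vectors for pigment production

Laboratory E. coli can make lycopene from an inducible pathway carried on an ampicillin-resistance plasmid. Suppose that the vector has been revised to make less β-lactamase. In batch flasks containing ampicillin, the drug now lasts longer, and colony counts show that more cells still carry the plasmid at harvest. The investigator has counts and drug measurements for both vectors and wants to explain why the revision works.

Lowering β-lactamase changes two things at once. The antibiotic survives longer, and each carrier spends less on making the enzyme. Flasks that all contain ampicillin cannot separate these effects, however often they are repeated.

Grow both vectors with and without ampicillin, each induced and uninduced. Plate at induction, every few hours, and overnight. Retention is the count on selective agar divided by the count on plain agar, using a drug concentration that kills the host but spares carriers of either vector.

Subtract the original vector's retention from the revised vector's, separately for each medium. If this gain shrinks or vanishes without ampicillin, selection contributes. If it stays about the same, longer selection is not the explanation. Check also how long the drug remains inhibitory, since it may be spent before most of the pigment is made.

A gain that persists probably reflects a lighter marker burden, even though the pigment pathway seems far costlier. That cause is inferred, and the evidence comes from T7 protein expression, so let the antibiotic-free flasks decide whether selection matters for your pathway.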